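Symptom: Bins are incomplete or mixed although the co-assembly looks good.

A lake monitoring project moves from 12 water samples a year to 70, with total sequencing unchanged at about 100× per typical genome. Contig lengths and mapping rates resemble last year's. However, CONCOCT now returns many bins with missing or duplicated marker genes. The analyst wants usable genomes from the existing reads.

Likely cause: Each sample now supplies about 1.4×. So close to zero, random counts and added pseudocounts warp CONCOCT's logarithmic profiles, particularly for short contigs and rare organisms.

Remedy: Rebin with a multinomial mixture of raw counts. Pooling everything into one profile would discard the seasonal contrasts.

1. Tabulate x_ij, the reads from sample j on contig i, for contigs exceeding 1 kb.
2. Form K starting groups from the 10–30% of contigs with the most reads, using cosine distance and hierarchical clustering.
3. Evaluate memberships q_ik ∝ π_k ∏_j a_kj^x_ij using logarithms. Re-estimate weights π_k ∝ Σ_i q_ik and sample proportions a_kj ∝ Σ_i q_ik x_ij. Normalize each and iterate to convergence.
4. Keep the K with the lowest −2 log L + K(P+1) log N, given likelihood L, P samples and N contigs. Place each contig in its most probable group.

Verification: Not all laboratories see this effect, so confirm that marker gene scores improve. Genomes that fluctuate proportionally may stay mixed.

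Prevention: If you retain CONCOCT, return to 10–20 deeper, contrasting samples.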